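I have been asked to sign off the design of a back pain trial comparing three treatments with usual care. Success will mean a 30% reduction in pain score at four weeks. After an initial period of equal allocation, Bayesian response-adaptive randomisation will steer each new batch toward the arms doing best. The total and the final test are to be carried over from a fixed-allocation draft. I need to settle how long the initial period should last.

I should set that period by simulating false positives with adaptation running. The draft's rate may not survive: expected-loss arm dropping inflates it in one simulated three-arm design with the same total and final rule. Reweighting is a different procedure, so that only gives me grounds to check.

I will run 5,000 trials with four identical arms and count those where any treatment wins. If 5% or more do, lengthening equal allocation batch by batch, total unchanged, is worth trying. I will sign off the shortest period that gets below 5% with adequate power.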